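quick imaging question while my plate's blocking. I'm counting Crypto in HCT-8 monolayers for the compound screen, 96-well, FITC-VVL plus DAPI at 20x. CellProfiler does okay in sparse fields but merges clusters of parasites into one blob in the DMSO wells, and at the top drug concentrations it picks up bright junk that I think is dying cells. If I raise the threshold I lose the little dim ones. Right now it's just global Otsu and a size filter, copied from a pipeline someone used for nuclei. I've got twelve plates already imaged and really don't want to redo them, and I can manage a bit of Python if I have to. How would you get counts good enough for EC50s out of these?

I'd switch to spot detection, which should work on your existing images. Global Otsu shifts with parasite load, so it merges crowded parasites and thresholds junk in nearly empty wells.

1. Pick about 20 fields spanning DMSO, middle and top doses, and uninfected wells if you have them. Hand count a crop from each.
2. Correct illumination per plate, then run EnhanceOrSuppressFeatures on FITC with Speckles, setting the feature size slightly above one parasite. They're roughly 2 to 6 µm across, or 3 to 9 pixels at 0.65 µm per pixel.
3. In IdentifyPrimaryObjects, use one manual threshold per plate, just above uninfected background. Declump and divide by intensity, starting with 1 to 2 pixels of smoothing and maxima at least 3 to 4 pixels apart.
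4. Identify junk separately in the original images as large FITC objects overlapping bright, condensed or fragmented host nuclei. Expand those by a few pixels and mask them before counting, checking that real clusters survive.
5. Count healthy nuclei too, and plot them alongside parasite counts. Flag doses that lose more than about 30% of host cells, since toxicity can masquerade as efficacy.
6. Check against your hand counts, especially at both extremes, then freeze the settings and run everything. Average fields per well, normalize to each plate's DMSO and fit a four-parameter logistic.

If clusters still merge, use total VVL-positive area after masking junk. It needs no splitting and is usually fine for EC50s, so export it on the same run. If area and counts give EC50s within about twofold, I'd stop tuning.

If dim parasites are still missed, try blob_log from scikit-image, with sigma around the parasite radius in pixels divided by 1.4. If junk remains the problem, train ilastik on parasite, debris and background, then feed its probability maps into CellProfiler.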